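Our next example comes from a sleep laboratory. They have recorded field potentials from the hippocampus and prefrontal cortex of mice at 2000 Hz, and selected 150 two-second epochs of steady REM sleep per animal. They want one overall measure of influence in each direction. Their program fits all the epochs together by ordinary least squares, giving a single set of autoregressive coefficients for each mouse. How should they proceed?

Notice that the coefficients are fixed in time. Pooling epochs at this sampling rate causes trouble when a Kalman filter updates its coefficients at every sample, with adaptation constants around 0.02. That filter can chase noise and miss the driver, so you would fit epochs one by one and average the connectivity. Here nothing adapts. The state is steady, and every extra epoch helps pin down the same coefficients. They should keep the pooled fit, make the usual checks of order, stability and residuals, and calculate directed influence from it.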